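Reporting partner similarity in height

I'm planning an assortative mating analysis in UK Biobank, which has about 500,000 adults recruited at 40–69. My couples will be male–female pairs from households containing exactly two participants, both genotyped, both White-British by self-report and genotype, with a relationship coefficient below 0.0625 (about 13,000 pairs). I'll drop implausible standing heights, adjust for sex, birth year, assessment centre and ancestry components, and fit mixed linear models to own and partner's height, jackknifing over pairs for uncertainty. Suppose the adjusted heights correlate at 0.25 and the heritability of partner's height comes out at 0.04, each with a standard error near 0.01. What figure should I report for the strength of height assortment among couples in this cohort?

Sharing an address doesn't prove partnership, so consider who ends up in your sample. A man and woman aged 40–69 live together, are not close relatives and both volunteer for the same study. The great majority will be couples. If 5% were housemates with uncorrelated heights, the true correlation would be about 0.26, and even 10% would make it only 0.28. Hiding a correlation of 0.35 would take nearly 30%, which is implausible at these ages.

Then follow a couple to their appointment. They may get up, travel and wait together, their spinal discs compressing over the same hours, and they have also lost a little height with age. Birth year absorbs most of the ageing. Time of day contributes a standard deviation of roughly half a centimetre against about 6.5 cm for height, so even perfectly shared timing adds less than 0.01. What you measure is still essentially the stature they had when they met.

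The 0.04 might seem to contradict the correlation, but it measures how much of a partner's height is predicted by one's own genotype. If people assort on height itself, it should equal the correlation squared times the heritability of own height. Taking the latter as roughly 0.6 gives 0.038, so your two results agree.

Report the adjusted partner correlation of 0.25 (95% confidence interval about 0.23–0.27), for roughly 13,000 White-British couples inferred from shared households. Give the 0.04 separately as the heritability of partner's height, consistent with that degree of assortment.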